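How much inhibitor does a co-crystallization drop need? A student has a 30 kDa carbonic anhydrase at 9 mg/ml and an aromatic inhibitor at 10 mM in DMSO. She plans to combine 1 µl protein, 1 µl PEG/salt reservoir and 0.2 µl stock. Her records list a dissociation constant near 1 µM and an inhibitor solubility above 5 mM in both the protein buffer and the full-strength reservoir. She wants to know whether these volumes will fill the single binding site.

The usual first move is to use the DMSO stock and calculate a simple dilution, and following the compound into the drop shows that this suffices.

Mixing conserves material, so each starting concentration is the stock concentration times the added volume over the total volume. The inhibitor starts at 10 × 0.2/2.2 = 0.91 mM. The protein stock is 0.30 mM, so it starts at 0.14 mM.

That calculation assumes the inhibitor stays dissolved. When a compound exceeds its solubility in the drop, where little of DMSO's solvent power remains, precipitate can block crystal growth and a surfactant vehicle is worth trying. Here, vapor diffusion roughly doubles the concentration to 2 mM, still well under a solubility of more than 5 mM. The assumption holds.

Binding removes at most 0.14 mM from the starting drop, leaving about 0.77 mM free. Occupancy is the free concentration divided by the sum of itself and the dissociation constant, or 770/771 in solution. She should proceed with DMSO and verify binding in an omit map.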